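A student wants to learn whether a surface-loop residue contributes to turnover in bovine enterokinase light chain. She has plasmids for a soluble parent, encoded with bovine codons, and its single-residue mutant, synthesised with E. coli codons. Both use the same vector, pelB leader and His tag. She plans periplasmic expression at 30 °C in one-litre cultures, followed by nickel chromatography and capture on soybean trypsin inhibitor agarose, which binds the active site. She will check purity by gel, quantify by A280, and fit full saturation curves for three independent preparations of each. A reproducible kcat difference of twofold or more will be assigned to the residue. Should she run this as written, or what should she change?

Assigning a kcat difference to one residue requires that the two enzymes be otherwise equivalent. Vector, leader, tag and purification are matched, and full saturation curves separate turnover from changes in Km. A single substitution alters the extinction coefficient little, and calculably. The remaining difference is the coding sequence, which is assumed to affect only yield.

That assumption deserves examination. Synonymous codons alter the rate of translation and the load on export and periplasmic folding. Enterokinase light chain must form four disulfides and insert a correctly processed amino terminus to become fully active, and it folds inefficiently in E. coli. Two extensively different genes could therefore yield different proportions of native and imperfectly folded soluble protein.

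The strongest reply is that the inhibitor column selects for a formed active site. It should indeed remove grossly misfolded material and most unprocessed precursor. Binding, however, does not establish normal turnover. A tight-binding inhibitor at high local concentration can capture, and even stabilise, molecules with a somewhat distorted catalytic site. These would run at the expected position on a gel and count fully towards A280, lowering the apparent kcat. Active-site titration would correct for dead molecules, but could still count slow ones.

Three independent preparations do not resolve this, because a bias arising from the gene would recur each time. With a threshold of only twofold, a reproducible folding difference could pass for a modest loop effect. Removing the confound costs one round of mutagenesis, which is little beside six one-litre purifications.

She should make one change: introduce the mutation into the bovine-codon parent plasmid, so that the sequence-verified genes differ only at that codon, then run the comparison as planned. A codon-dependent difference in enzyme quality is a plausible risk rather than an established fault, but the present design could not distinguish it from an effect of the residue.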